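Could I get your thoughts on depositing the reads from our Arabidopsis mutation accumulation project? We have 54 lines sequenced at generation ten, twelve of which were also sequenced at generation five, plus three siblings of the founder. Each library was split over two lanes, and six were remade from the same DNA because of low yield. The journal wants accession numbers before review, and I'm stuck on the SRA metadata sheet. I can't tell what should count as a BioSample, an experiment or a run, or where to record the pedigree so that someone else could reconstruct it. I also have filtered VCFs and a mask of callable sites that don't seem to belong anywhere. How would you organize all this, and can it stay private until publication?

Put everything under one BioProject, and yes, it can stay private. Choose a future release date and you'll receive accessions once the submission is processed. You can extend the hold, but publishing the accessions, including in a preprint, can trigger release. NCBI's reviewer link shows metadata, so ask whether the journal also needs access to reads.

A BioSample is the biological material, an experiment is a library sequenced on a given platform, and a run holds its reads. You have 69 BioSamples: 54 from generation ten, twelve from generation five and three founder siblings. The six remade libraries share their originals' BioSamples, giving 75 experiments if the originals were also sequenced and you deposit both.

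In the SRA sheet, use one row per library with a unique library ID, repeating the BioSample accession for remakes. List both lanes' files on that row, which means four FASTQs for paired reads. They will normally become one run, which is fine. Keep lanes in the filenames and explain remakes in the design description.

Use the Plant BioSample package, with names such as MA07_G10, and add custom attributes for line, generation and relationship to the founder. Give each sibling its own identifier attribute too, because NCBI rejects samples that differ only in name, title or description. Then make a pedigree table linking each sample to its line, generation, parent and accessions, including the unsequenced founder. State whether the generation five plants were direct ancestors of those at generation ten or siblings of those ancestors, and whether any tissue was pooled.

I'd put that table, the VCFs, the mask as a BED file and your filtering scripts on Zenodo, which lets you reserve a DOI and embargo files. Record the exact reference assembly and use identical sample names throughout. If the journal requires a variant archive, send the VCFs to the European Variation Archive. Submit the reads first, since processing can take several days.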